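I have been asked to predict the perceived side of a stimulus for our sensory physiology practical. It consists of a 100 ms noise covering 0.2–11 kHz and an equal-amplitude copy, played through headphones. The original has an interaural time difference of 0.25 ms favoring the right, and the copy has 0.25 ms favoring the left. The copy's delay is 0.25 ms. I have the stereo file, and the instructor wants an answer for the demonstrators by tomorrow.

Most people would take long-term spectra, see that phase favors neither side, and choose the ear that is stronger around 500–750 Hz. I should consider whether that is safe here.

It fails for overlapping broadband copies when the delay is long enough for level differences to alternate across frequency. They then seem to provide little net pull, and the lead wins, plausibly because listeners emphasize timing during rising envelopes within each band. With these interaural differences, a 0.5 ms delay would already cause that trouble.

My delay, however, equals the interaural time difference. The original and copy reach the left ear together, so that ear has no notches and there can be no alternation. The ordinary reading applies.

First, I will inspect the file to confirm that the two components coincide on the left and are 0.5 ms apart on the right.

Second, I will compute both long-term spectra. With delay D and interaural difference T, the left gain is 2|cos(πf(D−T))|, which is 2 at every frequency f. The right gain is 2|cos(πf(D+T))|, which can never exceed 2.

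Third, I will read the level difference in the usual region, using 20 times the base-ten logarithm of the left-to-right amplitude ratio. The formulas give about 3 dB at 500 Hz and 8 dB at 750 Hz, both favoring the left. No other region can favor the right.

Fourth, I will listen through the classroom headphones to make sure the channels are balanced and have not been swapped.

I will tell the demonstrators to expect mostly leftward reports, on the side of the delayed copy. I will not quote an angle, since that would need calibration. There is no need to build an envelope model to answer this question.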